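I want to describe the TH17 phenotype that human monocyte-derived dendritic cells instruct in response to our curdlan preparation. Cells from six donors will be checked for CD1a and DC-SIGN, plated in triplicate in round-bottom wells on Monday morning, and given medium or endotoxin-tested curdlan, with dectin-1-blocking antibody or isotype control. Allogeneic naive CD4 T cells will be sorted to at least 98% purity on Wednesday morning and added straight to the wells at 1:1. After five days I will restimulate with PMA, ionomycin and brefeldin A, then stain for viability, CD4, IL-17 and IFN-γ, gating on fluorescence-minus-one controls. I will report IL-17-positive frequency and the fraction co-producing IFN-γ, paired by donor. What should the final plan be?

Nothing leaves these wells between Monday and Wednesday, so the T cells will meet the dendritic cells along with their accumulated cytokines, the antibody and any remaining curdlan. That mostly suits me, since washing would discard early IL-1β, IL-6 and IL-23. Leftover curdlan is unlikely to act directly on naive T cells, and endotoxin testing and dectin-1 blockade address whether the glucan is responsible.

I am less comfortable about what becomes of the up to 2% of sorted cells that are not naive. Human naive cells acquire IL-17 reluctantly, and five days may yield around a percent or less. Memory TH17 cells respond readily to these same cytokines and often co-produce IFN-γ. If memory cells made up 2% of my input and one in twenty made IL-17, I would start at 0.1%, and a few rounds of preferential division could supply much of my signal. That response would depend on curdlan, fall with blockade and repeat across donors, so every control could pass while I mistook expansion for instruction. I cannot tell how likely this is from purity alone, because the impurities may not be memory cells and only some would be alloreactive.

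At harvest, surviving dendritic cells will carry some CD4 into the stain, but scatter should exclude most of them. PMA will also pull CD4 off the T cell surface, although with sorted input a generous lymphocyte gate should retain the dim cells.

I will keep the schedule and collect memory CD4 cells during Wednesday's sort. For each donor, I will run extra curdlan wells containing naive cells with 2% memory cells added back, at least doubling the contamination. If IL-17 frequency and IFN-γ co-production barely move, I can reasonably attribute the phenotype to naive priming. If the increase, scaled to my measured impurity, could explain much of the original signal, I will report TH17 responses supported by these dendritic cells without claiming that they were instructed.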